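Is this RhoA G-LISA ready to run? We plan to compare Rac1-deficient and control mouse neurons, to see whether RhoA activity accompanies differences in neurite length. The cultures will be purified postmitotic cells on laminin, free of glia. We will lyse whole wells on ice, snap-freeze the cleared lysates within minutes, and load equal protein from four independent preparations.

The usual worry is that RhoA hydrolyses its GTP during handling, but your cold lysis and prompt freezing cover that.

You are also merging many cells into one number, which can hide a large change in one subgroup beneath an unchanged majority. Dividing Rac1-null kidney cells suffer from this: their RhoA activity is raised in G2, yet asynchronous lysates look normal, so they need synchronized fractions.

For the cell cycle to conceal anything, though, the well must contain cells in different phases. Your neurons have all left the cycle, and there are no glia dividing among them. No G2 minority exists to be diluted. Run the assay as written, and compare the genotypes across your four preparations.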